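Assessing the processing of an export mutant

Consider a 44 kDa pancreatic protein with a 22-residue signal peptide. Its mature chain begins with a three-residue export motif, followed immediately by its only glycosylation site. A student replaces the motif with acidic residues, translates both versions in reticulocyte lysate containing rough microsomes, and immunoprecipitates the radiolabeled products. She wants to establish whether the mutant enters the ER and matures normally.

One might expect that removing the motif would uncover the sequon and improve glycosylation. However, wild type can be glycosylated despite engaging its receptor during synthesis, and the acidic replacement can abolish glycosylation while sparing cleavage. Size alone is a poor guide, since this signal peptide adds about 2.4 kDa (22 × 0.11) and a glycan adds 2–3 kDa.

The remedy is a matched set of standards. Substitute glutamine for the acceptor asparagine in the wild-type, acidic and cleavage-blocked backgrounds. Analyze every construct with and without proteinase K to identify translocated chains, running the 17 kDa marker off the gel.

A cleaved, unglycosylated mutant migrates with the first two standards, one glycan below wild type. A glycosylated mutant migrates above the acidic standard. Where the first two standards differ, the third helps distinguish a retained signal peptide from a charge effect.

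Glycan loss rests on limited evidence and is not seen with every mutant or in every laboratory. Always verify the assignment with Endo H, which shifts only glycosylated chains.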